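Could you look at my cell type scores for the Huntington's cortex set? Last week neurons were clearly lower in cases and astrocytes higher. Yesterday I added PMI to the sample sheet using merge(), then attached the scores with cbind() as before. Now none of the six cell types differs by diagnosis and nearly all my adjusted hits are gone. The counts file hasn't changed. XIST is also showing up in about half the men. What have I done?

You've almost certainly scrambled the sample labels. By default, merge() sorts rows by the joining column, while cbind() attaches by position, so scores and counts now belong to the wrong people. That explains the XIST too.

Reload the original sheet and add PMI without reordering, using your own column names: `meta$PMI <- pmi$PMI[match(meta$id, pmi$id)]`. Check for duplicate IDs and missing PMIs, since merge() can also add or drop rows. With samples as rows, attach the scores using `cbind(meta, scores[as.character(meta$id), ])`.

Before refitting, run `stopifnot(identical(as.character(meta$id), colnames(counts)))`, and keep it in the script.

XIST should now track sex, and last week's model should reproduce last week's results. Then add PMI to see its real effect.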